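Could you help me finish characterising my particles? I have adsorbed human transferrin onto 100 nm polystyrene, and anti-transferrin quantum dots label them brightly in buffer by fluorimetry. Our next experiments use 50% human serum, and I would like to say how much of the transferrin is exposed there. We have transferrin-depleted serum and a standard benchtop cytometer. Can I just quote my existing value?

No. Expect roughly 5–20% of your buffer signal, even after depletion, probably because loosely associated proteins screen epitopes.

Single particles disappear into cytometer noise, so start near 10¹²/mL, illuminating many per event. Titrate dots in buffer and 50% depleted serum for an hour at 37 °C. Read unwashed at fixed particle concentration and settings, subtract probe-only backgrounds and compare plateaus.

Then expose particles to serum, wash and label in buffer to test protein retention. Separately, label, wash and add serum to test optical interference. If both match buffer and residual free transferrin is negligible, screening is the likely explanation.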